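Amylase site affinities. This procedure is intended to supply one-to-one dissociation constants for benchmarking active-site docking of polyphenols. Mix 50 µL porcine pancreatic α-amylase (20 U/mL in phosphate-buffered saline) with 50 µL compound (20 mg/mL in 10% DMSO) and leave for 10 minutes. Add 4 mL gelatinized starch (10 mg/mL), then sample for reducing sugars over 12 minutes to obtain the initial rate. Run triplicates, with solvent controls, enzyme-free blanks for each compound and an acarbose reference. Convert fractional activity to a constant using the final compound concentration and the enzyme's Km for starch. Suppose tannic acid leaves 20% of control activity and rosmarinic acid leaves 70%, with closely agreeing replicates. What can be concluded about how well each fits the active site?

The conversion assumes that dissolved inhibitor molecules compete reversibly with starch at one site. Here the enzyme first meets each compound at 10 mg/mL, roughly 6 mM tannic acid or 28 mM rosmarinic acid. Even after starch addition, about 140 and 680 µM remain. Colloidal aggregation can occur well below these concentrations, and tannic acid also binds proteins at multiple sites and precipitates them. Enzyme sequestration could therefore explain most of its effect, and cannot be excluded for rosmarinic acid. Such losses replicate well, and neither the blanks nor acarbose would expose them.

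To obtain usable constants, run dilution series with and without 0.01% Triton X-100, vary the enzyme concentration, and check for particles by light scattering. For inhibition that survives, vary starch to test competition and confirm stoichiometry by calorimetry.

These results show only that tannic acid suppresses starch hydrolysis more at equal mass concentration under these conditions. They do not rank active-site fit, and the calculated constants should not be used to benchmark docking.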